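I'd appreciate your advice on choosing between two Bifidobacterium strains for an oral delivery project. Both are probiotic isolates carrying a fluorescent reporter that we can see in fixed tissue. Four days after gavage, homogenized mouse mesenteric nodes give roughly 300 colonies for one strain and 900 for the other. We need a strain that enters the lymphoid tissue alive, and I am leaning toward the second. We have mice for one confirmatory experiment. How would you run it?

Hold off on choosing. Either count could come almost wholly from bacteria on the capsule or in attached lymphatics, even after trimming. The size of that contribution is poorly established across species, so measure the distribution of each strain directly.

1. Divide each strain's mice into a culture group and an imaging group, all harvested on day four. Add imaging controls given nonfluorescent bacteria.

2. Plate the culture group as before. Also grow colonies without selection and check that they retain the reporter.

3. Remove imaging nodes with their capsule and adjoining tissue. Keep them at 4°C for 24 hours in 4% paraformaldehyde, followed by 24 hours in 30% sucrose. Embed, freeze and take 10 µm longitudinal sections at multiple levels.

4. Plan sampling around the scarcer strain. Imaging a fraction f of tissue holding N bacteria gives about N × f sightings, so a tenth of 300 gives 30. The probability of missing them all is exp(−N × f) if they are scattered randomly, and higher if they cluster. Be ready to section everything.

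5. Stain with B220 for B-cell zones, CD3 for T-cell zones and DAPI for nuclei, in colors separable from your reporter.

6. Spend most of your effort on tiling full sections at about 40×, including the outer margins. Log each intact bacterium under surrounding tissue, capsule or subcapsular sinus, B-cell zone or T-cell zone. Report those numbers per mouse, with the proportion in the B-cell and T-cell zones combined.

7. If identity is doubtful, add an antibacterial antibody, remembering that it binds debris too. CD11c staining can reveal association with dendritic cells, which only hints at transport.

Favor the strain that combines positive cultures with more intact bacteria in the lymphocyte zones, even if its plate count is lower. If both stay peripheral, neither has demonstrated entry. Fluorescence does not certify that a particular cell is living, and the distribution may differ on another day.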